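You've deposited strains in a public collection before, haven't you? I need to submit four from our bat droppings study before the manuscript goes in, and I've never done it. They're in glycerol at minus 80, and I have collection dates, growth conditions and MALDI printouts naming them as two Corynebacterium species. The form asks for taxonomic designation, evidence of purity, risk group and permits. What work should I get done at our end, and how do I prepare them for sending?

I haven't, being an AI, but I'd start by contacting the curator now, because accession numbers can take months and paperwork is often the holdup. Meanwhile, work through the form:

- For taxonomy, treat the MALDI names as provisional. Wildlife species may be missing from the library and still score 2.0 or more as a close relative. This doesn't happen with every genus or library, so check yours: sequence nearly full-length 16S and partial rpoB, which separates corynebacteria better, and compare with type strains. Use "Corynebacterium sp." until confirmed, with the MALDI match in the notes, and get genomes if they look new.
- For purity, streak twice from single colonies on blood agar, recording colony appearance, Gram stain and clean sequence traces. Freeze fresh stocks from that culture.
- For risk group, check your national list with your safety officer. Relatives of C. diphtheriae, including C. ulcerans, need toxin gene testing.
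- For permits, gather sampling permissions, location details and any Nagoya Protocol documents, or evidence that none were required.

Once the curator agrees, send fresh growth in duplicate on sealed agar slopes, usually at ambient temperature, with your growth conditions. Use triple packaging, have a trained shipper confirm whether UN3373 applies, and dispatch early in the week. Keep your own stocks, and use identical strain labels on the tubes, forms and manuscript.

If you're describing a new species, its type strain needs depositing in two collections in different countries, so start both together.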